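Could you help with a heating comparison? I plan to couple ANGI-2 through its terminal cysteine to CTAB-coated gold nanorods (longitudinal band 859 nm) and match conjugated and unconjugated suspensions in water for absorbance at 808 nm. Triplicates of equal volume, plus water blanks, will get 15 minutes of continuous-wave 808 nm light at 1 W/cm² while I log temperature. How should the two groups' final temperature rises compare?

Let's start with the energy budget. Matching absorbance at 808 nm means both suspensions remove the same power from the beam, even if the peptide shifts the band slightly. If we take 1 mL, a 1 cm² beam and an absorbance of 0.5, we capture roughly 0.6 W, giving an initial rise near 9 °C per minute. Against losses of roughly 0.02–0.03 W per degree, we level off about 20–30 °C above ambient, with a time constant of around three minutes. At 15 minutes we are essentially on the plateau, and the water blank has gained only a degree or so.

Could the rods reshape and stop absorbing before then? Each has an absorption cross-section of roughly 5 × 10⁻¹¹ cm², so it takes in about 50 pW. Water conducts that away so quickly that the rod sits less than a thousandth of a degree above its surroundings. Rapid reshaping needs temperatures of around 100 °C or well beyond, readily reached with pulsed lasers, while our rods simply share a bath at about 50 °C. We can set that aside.

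Aggregation is more plausible, because washing and coupling disturb the CTAB layer, and clusters scatter more light. But gold rods of typical size lose most of the intercepted light to absorption, and a thin peptide coat barely changes that split. To open even a 10% gap, we would need appreciable clumping or loss of absorbance, which would show as a broadened or weakened band. That is unlikely in 15 minutes for suspensions already stable in water, and spectra before and after will check it.

So we should expect essentially equal final temperature rises, probably within a degree or two of each other and both far above the blanks. That would show that coupling ANGI-2 preserves heating per unit absorbance at 808 nm.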